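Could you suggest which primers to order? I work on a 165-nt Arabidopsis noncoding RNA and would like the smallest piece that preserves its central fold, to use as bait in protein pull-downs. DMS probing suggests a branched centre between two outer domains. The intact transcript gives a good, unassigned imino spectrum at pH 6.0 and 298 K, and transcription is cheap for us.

Order forward and reverse primers at 10-nt intervals from each end inward to the centre. DMS cannot reliably tell you which terminal nucleotides the fold needs.

Transcribe the symmetric deletions first, counting any added starting residues, and record their imino spectra exactly as you did for the intact RNA. Distrust any new peak. Also require all core peaks, provisionally meaning those that a shorter piece still displays in their original positions.

Next, cross the primers to make lopsided pieces, going well below any length that failed. A misfolded piece can recover once the leftover half of a helix is gone.

Budget for a second order at single-nucleotide spacing. If adjacent pieces fail differently, with surplus peaks in the longer and absent peaks in the shorter, your bait may lie between them. Lengthen the shorter residue by residue at one end, then try reducing the opposite end. Nobody knows how often one residue is decisive, so test each.

Use the shortest passing piece once its imino NOESY matches the intact RNA's, and include full-length bait as a control, since tertiary structure could still differ.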